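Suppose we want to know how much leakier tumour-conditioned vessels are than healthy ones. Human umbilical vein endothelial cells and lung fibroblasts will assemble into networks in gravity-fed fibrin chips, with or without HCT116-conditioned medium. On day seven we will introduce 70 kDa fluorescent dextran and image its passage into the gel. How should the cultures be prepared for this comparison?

Dextran first fills a lumen and then crosses its wall. For a cylindrical vessel of diameter d, the amount escaping per unit time and length is P × π × d × ΔC, where P is permeability and ΔC is the concentration difference across the wall. Finding P therefore requires a filled lumen, and unfilled vessels give no measurement.

It follows that perfusion limits the conditioning dose. The customary half-and-half mixture, or anything stronger, yields extreme geometries and unreliable filling, although this boundary is only qualitatively known. Measuring just the branches that happen to fill risks an unrepresentative answer. Nor can plate αvβ3 set the dose, since it continues rising at fractions that perfuse poorly.

The dose must also change the vessels. One-third meets both requirements, preserving perfusion while increasing diameter by around half, so d must be measured in each group.

We therefore pilot zero, one-third and one-half, plus one-half cell-free DMEM with serum, and inspect filling and width on day seven. We adopt one-third if its widened vessels fill reliably, and try less if it fails while unconditioned vessels fill.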